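This method is for finding the failing step when perturbed cytotoxic T cells expose less Lamp1 against targets. Blaming granule transport or fusion whenever PMA plus calcium ionophore fails to rescue can place the defect too far downstream. In cultured mouse cytotoxic T cells, PMA plus A23187 induces strong CD69 but only modest degranulation at 90 minutes. Antigen-loaded, ICAM-bearing targets add much more, and blocking the integrin LFA-1 removes essentially all of that increase despite the drugs.

Robust degranulation against these targets needs LFA-1 engagement, which the drugs do not supply. It also needs antigen, so failed rescue does not exclude faulty local TCR signalling.

In these cells, losing talin, which links integrins to actin, resembles a secretory defect. Degranulation falls sharply and the drugs do not rescue it, while CD69 changes only modestly and centrosome polarisation stays normal. However, the cells also form fewer conjugates with targets. Force through LFA-1 and talin probably helps trigger granule fusion, although they may simply hold the cells together. Testing contact is useful either way.

Results differ between labs, so check your own system. Measure Lamp1 and CD69 in control and perturbed cells with no stimulus, drugs alone, antigen-loaded targets alone and both, each with LFA-1-blocking antibody or an isotype control. If drugs alone give near-maximal Lamp1 in control cells, the usual reading is reasonable and an unrescued defect points to the granule pathway.

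One way to run this is to pre-incubate T cells for 5 minutes at 37 °C with drugs and antibody at twice their final concentrations. Add targets or medium to reach 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody. Incubate for 90 minutes at 37 °C with labelled anti-Lamp1 present, then stain for CD69.

If targets add much more Lamp1, try measuring conjugates first, with LFA-1 blockade as a reference. One way is to mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate for 90 minutes at 37 °C and resuspend in 2% paraformaldehyde. Divide double-positive flow events by all T cell events. Fewer conjugates show a contact defect without excluding an additional granule defect.

Stain your targets for ICAM-1 too. Against ICAM-1-negative mouse melanoma cells, degranulation resists LFA-1 blockade yet still needs talin, probably because other integrins take over.

Run the same inexpensive check with human or freshly isolated T cells, NK cells, ionomycin, higher doses or longer stimulation. By default, leave an unrescued defect unassigned until you have measured contact. Pursue adhesion if conjugates fall, and otherwise examine local signalling, integrin pulling, granule delivery and fusion.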